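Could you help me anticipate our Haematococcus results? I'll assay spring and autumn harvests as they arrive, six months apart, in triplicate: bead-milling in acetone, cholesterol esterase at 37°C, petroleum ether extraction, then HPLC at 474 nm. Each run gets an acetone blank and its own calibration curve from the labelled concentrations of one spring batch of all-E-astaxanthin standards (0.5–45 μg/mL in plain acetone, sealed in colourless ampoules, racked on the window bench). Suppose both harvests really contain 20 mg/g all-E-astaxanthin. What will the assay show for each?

Each result is the sample's peak area divided by the calibration slope, so the comparison depends on the standards still containing what their labels say in autumn. Slow loss in a dark freezer might be a modest concern over six months, but yours will spend that time in daylight at room temperature or above, dilute and without antioxidant. Light and warmth convert all-E-astaxanthin to Z isomers, and prolonged light also bleaches it. Sealing prevents evaporation, but colourless glass gives little protection, so substantial loss of the all-E peak is likely.

The autumn standards will then give less area per labelled microgram, making the freshly extracted sample look richer than it is. For illustration, if half the all-E pigment remains, a true 20 mg/g will read as 40 mg/g. The actual loss can't be predicted closely. Your blank will still be clean, the triplicates can agree well, and the curve may even stay linear, although its slope will have fallen since spring.

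To avoid this, prepare fresh standards for each run from solid stored cold and dark, and establish their concentration by absorbance and HPLC purity.

With the present plan, spring should read about 20 mg/g, given fresh standards and good recovery, while autumn will read falsely high, probably by a wide margin, suggesting a seasonal increase that does not exist.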